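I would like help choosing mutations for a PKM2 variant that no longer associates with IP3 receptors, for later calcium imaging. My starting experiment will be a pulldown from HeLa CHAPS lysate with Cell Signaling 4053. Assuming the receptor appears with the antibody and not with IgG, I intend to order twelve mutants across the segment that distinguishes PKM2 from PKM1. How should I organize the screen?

Your choice of segment assumes that the association belongs to PKM2, which that pulldown cannot establish. Although 4053 is selective on blots, it brings down PKM1 and IP3 receptors from this lysate without PKM2, and IgG gives no warning. Even a successful mutant could appear to keep binding.

First run 4053 and IgG pulldowns from both parental and PKM2-knockout cells, using 0.6 µg of antibody per 1 mg of lysate in 1 mL overnight at 4 °C. Blot eluates and 10 µg inputs for the receptor and each isoform on duplicate membranes, including PKM1 even if its input is blank. Note whether the knockout raises PKM1, as that may amplify cross-capture.

Expect receptor to persist in the knockout pulldown, which neither establishes nor excludes PKM2 association. Next try another antibody validated by knockout immunoprecipitation. A screen could then use tagged mutants captured through the tag, beside tagged PKM2 and PKM1.

Hold the order until you have a pulldown that loses the receptor in the knockout while the input retains it.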